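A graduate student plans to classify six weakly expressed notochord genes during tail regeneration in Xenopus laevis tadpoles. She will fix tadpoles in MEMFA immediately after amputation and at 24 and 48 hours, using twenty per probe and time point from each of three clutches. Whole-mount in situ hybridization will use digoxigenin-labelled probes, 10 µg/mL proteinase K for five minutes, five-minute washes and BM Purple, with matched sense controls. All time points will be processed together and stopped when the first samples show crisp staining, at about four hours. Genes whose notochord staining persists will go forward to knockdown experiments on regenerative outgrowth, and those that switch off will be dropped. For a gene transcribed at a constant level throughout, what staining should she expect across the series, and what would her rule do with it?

Staining depends on how much transcript is present and on whether the reagents can reach it. The tadpole notochord is wrapped in a dense collagenous sheath beneath muscle and skin, and five minutes of mild proteinase K is unlikely to open that sheath much. Amputation, however, cuts straight through it. Tadpoles fixed immediately offer the probe and the bulky antibody conjugate an open end, whereas by 24 hours that end is covered by wound epidermis and the notochord tip is closing. The time points therefore differ in accessibility even when expression is identical.

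Now follow the colour reaction. The freshly cut samples should stain first, mainly near the cut, and so they decide when everything stops. Four hours is short for a weak transcript in BM Purple, and the sealed samples may still be blank. Processing them together gives them equal time, but it cannot give them equal access.

Could the early colour simply be reagent trapped in the open notochord? Five-minute washes make that possible, but trapping should also appear with the sense probes, so she would recognize it. Those controls cannot expose a false negative, because a blank sense sample looks the same whether or not the probe got in. Chance variation is little worry with sixty tadpoles per probe and time point, although a barrier created by healing would recur in all three clutches and look convincingly reproducible.

For a constant gene, then, she should expect clear staining near the cut at zero hours and faint or absent staining at 24 and 48 hours. Some colour may return in the young regenerate, whose sheath is immature. I am fairly confident of the direction of this bias, though less sure of its size. Her rule would probably score the gene as switching off and drop it, discarding just the kind of candidate she wants.

She should classify the genes by hybridizing longitudinal sections, which expose the notochord equally at every stage. Before dropping any gene, she should also confirm that a comparably weak notochord transcript, independently known to persist, is detectable throughout the series.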